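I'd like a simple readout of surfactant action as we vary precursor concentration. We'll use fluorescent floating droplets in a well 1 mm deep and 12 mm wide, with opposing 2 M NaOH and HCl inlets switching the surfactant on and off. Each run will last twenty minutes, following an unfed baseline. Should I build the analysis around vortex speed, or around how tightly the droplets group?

Your baseline lacks both the agent and the material that supplies it. Any readout sensitive to that material will then exaggerate the agent's effect. Cytometrists meet this when mast cells bind antibodies regardless of specificity: an antibody-free control misses the sticking, and the cells are assigned to the wrong lineage.

For you, the nonspecific signal is stirring by the feeds. Vortex speed could report strong surfactant action even at concentrations that yield almost none.

Choose grouping. Opposed molar feeds can sustain paired vortices in a millimetre layer without surfactant, perhaps because of density differences, so flow away from the base isn't diagnostic of Marangoni driving. Clustering, in this system, does depend on surfactant formation. Confirm that by leaving out each precursor in turn with the feeds and depth unchanged. Measure grouping against those wells, and check that it tracks concentration before using it as a scale. Report circulation separately, considering only speed differences from those controls as a possible surfactant contribution.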